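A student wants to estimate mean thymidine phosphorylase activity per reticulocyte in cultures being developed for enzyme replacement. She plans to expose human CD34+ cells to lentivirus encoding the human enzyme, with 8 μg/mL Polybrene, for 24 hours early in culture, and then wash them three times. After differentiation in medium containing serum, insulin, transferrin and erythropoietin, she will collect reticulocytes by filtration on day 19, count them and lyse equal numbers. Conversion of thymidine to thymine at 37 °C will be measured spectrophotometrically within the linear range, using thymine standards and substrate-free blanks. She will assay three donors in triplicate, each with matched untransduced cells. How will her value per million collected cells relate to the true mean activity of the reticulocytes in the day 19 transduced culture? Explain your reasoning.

Her value should be a good estimate of the true mean, within ordinary counting and assay error. Dividing the activity per million cells by one million gives the mean activity per reticulocyte under her assay conditions.

Filtration lets deformable reticulocytes through while retaining nucleated cells and extruded nuclei, so the cells she counts and lyses are the population she wants to describe. Some reticulocytes will be lost in the filter, but she counts after collection, so low recovery does not lower the result. A bias would require passage through the filter to depend substantially on enzyme content, and there is little reason to expect that for a soluble cytosolic enzyme.

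Not every cell will have been transduced, but cells with little enzyme belong in the culture's mean, and a bulk lysate includes them in proportion. Polybrene and any enzyme carried in with the virus are removed by three washes and further diluted over more than two weeks of culture.

Within the linear range, the rate of thymine formation is proportional to the amount of active enzyme. The standards convert absorbance into product, and the substrate-free blanks correct for absorbance from the lysate, including haemoglobin. Matched untransduced cells show how much of the total activity is endogenous. She should average the triplicates for each donor, then report the mean and spread of the three donor values.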